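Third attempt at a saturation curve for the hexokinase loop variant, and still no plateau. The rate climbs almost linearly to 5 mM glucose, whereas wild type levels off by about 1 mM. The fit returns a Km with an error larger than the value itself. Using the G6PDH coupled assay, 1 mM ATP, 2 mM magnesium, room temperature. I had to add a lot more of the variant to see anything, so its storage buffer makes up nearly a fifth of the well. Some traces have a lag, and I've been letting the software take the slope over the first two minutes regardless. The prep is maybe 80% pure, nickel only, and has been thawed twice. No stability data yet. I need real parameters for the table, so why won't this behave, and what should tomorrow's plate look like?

Most likely the variant's Km is well above 5 mM, so your data define only Vmax/Km. Fitting through the lag and adding so much storage buffer also distort the rates.

For tomorrow, exchange a fresh aliquot into assay buffer, spin it, and set up these in duplicate at 25 °C:

- Run twelve twofold glucose dilutions from 200 mM, with wild type from 10 mM.
- Use 5 mM ATP, 10 mM magnesium, 0.5 mM NADP and about 2 U/mL G6PDH, since the variant may also bind ATP poorly.
- Include blanks without hexokinase at each concentration, because G6PDH can slowly oxidize concentrated glucose.
- At top glucose, double G6PDH, ATP and variant separately. Only extra variant should raise the rate, and it should double it.
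- Spike wild type with 20% storage buffer to check for inhibition.

Read for 15 minutes and fit the linear stretch after the lag, below 10% substrate consumption. If extra G6PDH shortens the lag, use more throughout. Otherwise, try preincubating with glucose and starting with ATP.

If there is still no plateau, report kcat/Km from the initial slope and Km as a lower bound. Take final numbers from a fresh, gel-filtered prep, since impurities and inactive protein lower apparent kcat, and assay an empty-vector prep to exclude host glucokinase.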